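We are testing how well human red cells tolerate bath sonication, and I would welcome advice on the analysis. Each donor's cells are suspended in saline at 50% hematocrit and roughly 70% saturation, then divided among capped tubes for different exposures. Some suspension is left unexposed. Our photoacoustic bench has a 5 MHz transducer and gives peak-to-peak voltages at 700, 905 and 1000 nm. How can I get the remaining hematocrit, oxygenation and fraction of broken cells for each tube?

Your voltages arise when hemoglobin absorbs a light pulse, warms the sample slightly and launches a pressure wave. Their size depends on where light deposits its energy as well as on how much hemoglobin is present. Intact cells scatter strongly, and breaking them may shorten light paths and weaken deposition near the surface. That explanation is unsettled, but expect roughly 1% less apparent hemoglobin per percent lysed, even in a capped tube. Reading it as true hemoglobin would suggest a loss that never occurred. Read it as intact cells instead.

First, centrifuge a sample of each donor's unexposed suspension to obtain H0, the starting hematocrit. This baseline is essential, since a thinner suspension and a damaged one can give the same reading.

Second, completely lyse and clarify another portion, and combine it with intact suspension to span 0–30% lysis. Verify by a separate assay that total hemoglobin is equal throughout.

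Third, measure all tubes in one fixed position and divide the voltages by incident fluence and gain. Favor 700 with 905 nm for lysis, and 700 with 1000 nm for saturation.

Fourth, insert each pair of normalized amplitudes and the extinction coefficients into Pi = εHb(λi)·a + εHbO2(λi)·b, and solve for a and b. Their sum is T, and b/T is saturation.

Fifth, divide T by the unexposed value, T0. Remaining hematocrit is H0·T/T0, and the broken fraction is 1 − T/T0.

Sixth, fit that fraction against the known values in your mixtures and correct the sonicated tubes accordingly. Heavy damage can otherwise be overstated by ten points or more.

Finally, compare with spun hematocrit, which should agree within about 10% until lysis passes roughly 15%. Check oxygenation independently, as it may read 10–20 points below spectrophotometry of diluted samples. Use replicates to find the smallest detectable damage. The approach has had little testing, so tubes beyond your standards' range need further calibration.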